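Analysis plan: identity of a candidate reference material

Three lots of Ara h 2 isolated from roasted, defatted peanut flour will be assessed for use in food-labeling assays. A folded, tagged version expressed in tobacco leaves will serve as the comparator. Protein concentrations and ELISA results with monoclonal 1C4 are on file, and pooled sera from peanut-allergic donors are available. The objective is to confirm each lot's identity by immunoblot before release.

Identity will be judged from reduced samples. Without reduction, 1C4 can fail to detect roasted-peanut Ara h 2 while still binding the recombinant, so an authentic lot could be rejected on an apparently valid blot. Neither the ELISA records nor the protein's disulfide content warrants leaving out DTT.

Each sample will be mixed 3:1 with 4× buffer (200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol, trace bromophenol blue) and held at 95 °C for 10 minutes. Because support for this requirement is only qualitative, DTT-free aliquots will run in separated lanes as a check. Every lane will receive 2 µg.

Detection will use 1C4 at 1:1,000, alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. A Coomassie gel and a second membrane, probed with sera at 1:10 followed by anti-IgE, will establish that protein is present.

A lot will pass if its reduced lane shows two 1C4-reactive bands near 16–18 kDa, even if its non-reduced lane is empty. The comparator should run slightly higher. Band intensities will not be used to compare amounts.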